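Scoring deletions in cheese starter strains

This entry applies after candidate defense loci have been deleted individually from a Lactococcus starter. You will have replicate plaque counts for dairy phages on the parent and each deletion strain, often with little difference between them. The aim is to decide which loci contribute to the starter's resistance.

1. Measure broth multiplication for every pairing before dismissing a locus, because even repeatable plaque counts can miss reduced yields.
2. Infect density-matched, equally growing cultures at 0.001 to 0.01 phage per cell, so differences compound.
3. Sample after hundredfold amplification on the deletion strain but before its plateau, to prevent catch-up.
4. Titer filtrates on one defense-free host, so counting is unaffected.
5. Report log10(deletion titer / parent titer) for equal inputs, using at least three biological replicates. Show plating alongside, since evidence favoring broth comes from one enteric defense family.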